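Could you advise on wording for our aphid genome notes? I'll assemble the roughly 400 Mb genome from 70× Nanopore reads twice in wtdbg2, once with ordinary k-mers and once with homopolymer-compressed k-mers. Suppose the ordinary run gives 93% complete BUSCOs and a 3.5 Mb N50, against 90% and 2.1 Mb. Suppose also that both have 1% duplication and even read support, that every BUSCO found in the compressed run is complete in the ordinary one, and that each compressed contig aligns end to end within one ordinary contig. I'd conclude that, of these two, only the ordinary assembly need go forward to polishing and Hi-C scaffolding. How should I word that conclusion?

Choosing between drafts on BUSCO completeness and N50 works when they come from the same reads, are assessed at the same stage, and have not earned their scores through redundancy or false joins. The first two conditions hold by design. Retained haplotypes would be a reasonable worry in an aphid, but 1% duplication and even read support in both drafts give no sign that the ordinary run is inflated.

A higher total can also conceal complementary content, with the poorer assembly holding genes or regions that the better one lacks. Your checks address this directly. Every BUSCO found in the compressed run is complete in the ordinary one, and the end-to-end alignments extend that reassurance beyond conserved genes to all the compressed contigs. Polishing might narrow the three-point gap, since Nanopore indels can disrupt gene prediction, but it would not give the compressed draft substantial sequence that the ordinary one lacks.

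The longer contigs could in principle contain wrong joins, and containment alone does not verify the junctions between compressed contigs. However, even read support argues against gross errors, the drafts show no structural conflict, and the planned Hi-C step will test those joins anyway. Symbiont contigs would not plausibly explain this N50 difference across 400 Mb. Finally, you are choosing between two particular assemblies, so you need no evidence that ordinary k-mers are generally superior.

On those results, your conclusion is sound. Write: "Of the two wtdbg2 assemblies, only the ordinary k-mer assembly was taken forward to polishing and Hi-C scaffolding. It had higher BUSCO completeness (93% versus 90%) and contig N50 (3.5 versus 2.1 Mb), with equal duplication (1%) and even read support. It contained complete copies of all BUSCOs found in the compressed assembly, and each compressed contig aligned end to end within one of its contigs."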